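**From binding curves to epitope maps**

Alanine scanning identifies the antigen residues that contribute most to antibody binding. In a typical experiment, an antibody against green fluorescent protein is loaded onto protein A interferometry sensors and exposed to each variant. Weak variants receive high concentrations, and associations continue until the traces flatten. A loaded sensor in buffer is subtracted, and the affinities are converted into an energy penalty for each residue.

These penalties are meaningful only if flatness represents equilibrium. With certain antibodies, engaging antigen hastens detachment from protein A, and the departing mass offsets further binding. Even a perfectly stable reference misses this process, since it contains no antigen.

Therefore, repeat the wild-type and key variant titrations with covalently attached antibody. Matching curve shapes and constants support the capture data for those pairs. Premature flattening or decline confined to protein A means that the scan belongs on the covalent surface. Only then calculate ΔΔG = RT ln(KD,variant/KD,wild type).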